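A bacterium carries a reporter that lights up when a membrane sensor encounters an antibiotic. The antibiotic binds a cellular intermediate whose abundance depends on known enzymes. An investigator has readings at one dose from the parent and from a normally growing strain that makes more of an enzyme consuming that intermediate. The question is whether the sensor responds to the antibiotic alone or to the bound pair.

Compare half-maximal doses (EC50) across full titrations, including a target-accumulating mutant, which may answer more cleanly than depletion. At low occupancy, complex ≈ [drug][target]/Kd, where Kd is the dissociation constant. If half-maximal signaling requires complex level C, then EC50 ≈ C × Kd/[target]. Target abundance therefore moves EC50. Brightness also depends on general factors, which enzyme overproduction can halve even in healthy cells. Scaling each curve to its own range cancels such multipliers. Require the shift to be absent for drugs binding other targets. Results differ among laboratories, so test this prediction in your system.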